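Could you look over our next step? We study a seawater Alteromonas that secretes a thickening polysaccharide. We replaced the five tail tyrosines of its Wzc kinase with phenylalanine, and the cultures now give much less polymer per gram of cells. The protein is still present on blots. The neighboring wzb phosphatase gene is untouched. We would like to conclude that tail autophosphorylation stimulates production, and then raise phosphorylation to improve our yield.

Your result could mean the opposite. Tail hydroxyls can hold Wzc subunits together, so phenylalanine may loosen the assembly just as phosphate does.

Return to the normal tail and build a Walker A lysine-to-alanine kinase, a wzb deletion and the double mutant. Quantify polymer and Wzc against the parent. If the dead kinase makes more polymer and the deletion less, phosphorylation inhibits production. The reverse supports stimulation. The double should match the dead kinase if Wzb acts by opposing Wzc. Trust your existing mutant as unphosphorylated only if it also matches that kinase.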